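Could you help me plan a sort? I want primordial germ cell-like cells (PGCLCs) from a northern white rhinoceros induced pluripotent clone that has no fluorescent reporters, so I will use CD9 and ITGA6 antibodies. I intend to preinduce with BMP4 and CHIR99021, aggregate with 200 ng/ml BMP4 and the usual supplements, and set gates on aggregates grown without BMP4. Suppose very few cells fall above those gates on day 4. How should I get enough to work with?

Change the control and test the dose before scaling up. After this preinduction, further BMP4 lowers the PGCLC percentage in at least one northern white rhinoceros line. Your intended negative control could hold your best population, and gating above it would discard the cells you want. Whether your clone responds this way needs a direct comparison.

1. Prepare Advanced RPMI 1640 with 10% knockout serum replacement, 1× nonessential amino acids and 1× GlutaMAX.
2. Preinduce one batch on fibronectin for 24 hours in this base with 10 ng/ml BMP4, 6 µM CHIR99021 and 10 µM Y-27632.
3. Aggregate 6,000 cells per low-attachment U-bottom well in the base with 100 ng/ml SCF, 50 ng/ml EGF, 10 ng/ml LIF, 10 µM Y-27632, 2.5 µM endo-IWR1, 10 µM forskolin and 10 µM bpV(HOpic).
4. Divide those wells among zero, intermediate and 200 ng/ml BMP4. Keep IWR1 and forskolin throughout, and add no BMP inhibitor.
5. On day 4, dissociate a known number of aggregates per dose and count live cells. Stain for CD9 and ITGA6, using controls that lack each antibody in turn to establish background. Apply the same gates to every dose.
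6. Sort double-positive cells from each dose and stain them for SOX17, TFAP2C and OCT4. In northern white rhinoceros clones, expect only a quarter to a half of the sorted cells to be PGCLCs.
7. Multiply the double-positive fraction by the fraction confirmed by staining to estimate the PGCLC fraction. Multiply that by live cells per aggregate to get yield, and compare both measures across doses.

If every dose is poor, revisit preinduction and WNT inhibition. If added BMP4 wins, keep the winning dose. If zero wins and the staining confirms identity, repeat the induction and then scale up without aggregate BMP4.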